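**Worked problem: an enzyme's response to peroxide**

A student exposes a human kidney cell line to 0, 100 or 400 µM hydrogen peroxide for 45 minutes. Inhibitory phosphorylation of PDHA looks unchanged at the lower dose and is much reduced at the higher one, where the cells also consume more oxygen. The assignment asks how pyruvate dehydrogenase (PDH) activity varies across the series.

PDH can be inhibited independently of phosphorylation, through reversible oxidation of three cysteines in its DLAT subunit. Under peroxide this effect can dominate, so the likeliest answer is that activity declines at both doses. Mild stress can leave the blot unchanged, while stronger stress can make an inhibited enzyme appear activated. Faster respiration does not settle the matter, because glutamine can support it.

The student should first obtain actual rates. Mitochondria are prepared with phosphatase inhibitors, in buffers free of reductants that might restore the cysteines. Activity at each dose is normalized to protein and divided by the untreated value. Respiration is then compared in the presence and absence of a glutaminase inhibitor.

The strongest test of cause replaces DLAT with a version carrying serine at positions 488, 586 and 618, which should resist peroxide. Single substitutions protect only partly. Each line needs its own untreated control, since the triple mutant starts with higher activity.

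The mutant evidence comes from HEK293T cells, and findings elsewhere vary, so verify the response for each cell line and exposure.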